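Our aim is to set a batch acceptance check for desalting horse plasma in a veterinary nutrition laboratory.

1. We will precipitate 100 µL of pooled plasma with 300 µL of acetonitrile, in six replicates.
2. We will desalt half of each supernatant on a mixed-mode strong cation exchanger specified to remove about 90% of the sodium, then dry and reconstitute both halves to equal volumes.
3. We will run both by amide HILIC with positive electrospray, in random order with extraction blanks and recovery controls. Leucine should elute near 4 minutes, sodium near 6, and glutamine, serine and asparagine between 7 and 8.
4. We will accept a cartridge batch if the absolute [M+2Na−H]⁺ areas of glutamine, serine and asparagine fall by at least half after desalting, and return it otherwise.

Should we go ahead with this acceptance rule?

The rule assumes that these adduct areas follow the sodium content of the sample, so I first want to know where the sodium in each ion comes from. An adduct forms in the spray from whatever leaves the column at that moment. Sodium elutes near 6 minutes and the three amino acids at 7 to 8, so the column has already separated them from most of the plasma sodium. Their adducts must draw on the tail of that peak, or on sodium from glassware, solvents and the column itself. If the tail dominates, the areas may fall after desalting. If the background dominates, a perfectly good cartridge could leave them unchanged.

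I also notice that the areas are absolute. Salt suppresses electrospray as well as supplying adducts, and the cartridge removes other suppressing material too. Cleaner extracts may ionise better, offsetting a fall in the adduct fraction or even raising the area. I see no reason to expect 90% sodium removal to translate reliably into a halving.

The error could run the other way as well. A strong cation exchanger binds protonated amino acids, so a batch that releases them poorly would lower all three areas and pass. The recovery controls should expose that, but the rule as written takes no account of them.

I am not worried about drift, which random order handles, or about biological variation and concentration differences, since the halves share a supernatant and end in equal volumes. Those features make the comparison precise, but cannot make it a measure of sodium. Could a gentler threshold rescue the rule? That would require the areas at least to fall whenever sodium does. Plasma starts at about 140 mM sodium, so a cartridge that meets its specification still leaves the equivalent of 14 mM, far more than any of these amino acids. There may well be enough left to form adducts, while the suppression behind the sodium peak eases considerably. A good batch could then give larger areas than the untreated half, and no choice of required decrease would pass it.

I would not go ahead with this rule, because it risks returning cartridges precisely when they work. I would measure sodium directly in the paired halves by flame photometry or ICP, subtract the extraction blanks, and accept a batch when removal lies within a preset tolerance of the specified 90%. I would also require acceptable amino acid recovery in the controls already planned, so that a cartridge cannot pass while retaining the compounds we want to measure.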